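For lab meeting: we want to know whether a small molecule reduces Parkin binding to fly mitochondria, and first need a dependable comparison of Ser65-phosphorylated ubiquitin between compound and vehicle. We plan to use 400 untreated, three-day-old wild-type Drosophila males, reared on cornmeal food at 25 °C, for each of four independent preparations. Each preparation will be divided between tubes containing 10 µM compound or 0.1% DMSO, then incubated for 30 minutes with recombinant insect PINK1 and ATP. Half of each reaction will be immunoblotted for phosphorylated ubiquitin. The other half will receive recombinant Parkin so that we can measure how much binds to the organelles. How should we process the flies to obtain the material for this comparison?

What must this material provide? I need intact mitochondria bearing ubiquitin on their outer surface. The reaction supplies kinase and ATP but no ubiquitin, so PINK1 can phosphorylate only what survives isolation.

Would ordinary differential centrifugation do? Four hundred flies should yield enough for immunoblots, and splitting each preparation gives compound and vehicle the same contaminants. I need not depolarise the organelles to stabilise endogenous PINK1, because recombinant kinase is supplied.

Could I lose the substrate, though? That is the risk I cannot dismiss. Young, untreated flies probably carry little mitochondrial ubiquitin, and deubiquitinases can remove it after homogenisation. Standard protease cocktails do not reliably stop them. Both tubes could then read near background, whatever the compound does.

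Can I simply add N-ethylmaleimide throughout? It inactivates cysteine deubiquitinases, but carryover could alkylate PINK1 and cysteine-rich Parkin. Because its inhibition is covalent, I can use it early and then remove it. Disabling endogenous ubiquitin-conjugating enzymes is acceptable, since Parkin can bind existing phospho-ubiquitin without them, although I could miss a compound acting through those enzymes.

How would I process the flies, then? I would chill each batch without freezing and gently Dounce it in ice-cold 250 mM sucrose, 10 mM HEPES at pH 7.2 and 1 mM EGTA, with protease inhibitors and fresh 10 mM N-ethylmaleimide. I would filter out cuticle, clear twice at 800 g for five minutes, and pellet mitochondria at 7,000 g for ten minutes, all at 4 °C. After two washes without N-ethylmaleimide, the first containing DTT to quench it, I would resuspend in isotonic kinase buffer with magnesium and divide equal protein between the tubes immediately.

What do I expect? I am fairly confident this will preserve enough substrate, though less sure how much an unprotected preparation would lose. Before committing all four batches, I would confirm on a pilot that the vehicle signal is unsaturated and clearly exceeds a control lacking PINK1.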